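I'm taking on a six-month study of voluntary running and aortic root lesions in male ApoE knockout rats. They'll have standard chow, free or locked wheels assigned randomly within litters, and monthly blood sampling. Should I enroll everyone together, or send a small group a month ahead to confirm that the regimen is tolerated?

Family differences shouldn't bias the result, since assignment is randomized within litters. These are animals with defective clearance on a long protocol, though, and such animals can be overwhelmed if intake is pushed up.

A Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid probably does just that. It can abruptly kill every knockout within two weeks, apparently through pulmonary edema, while sparing wild-types. Reports conflict, so any enriched diet would need checking in our line.

That hazard requires an added lipid load, however, and mine eat chow. On it, knockouts reach six months with mild root lesions. An advance group would only delay things, so I'll enroll them together and keep them on chow with ordinary welfare checks.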